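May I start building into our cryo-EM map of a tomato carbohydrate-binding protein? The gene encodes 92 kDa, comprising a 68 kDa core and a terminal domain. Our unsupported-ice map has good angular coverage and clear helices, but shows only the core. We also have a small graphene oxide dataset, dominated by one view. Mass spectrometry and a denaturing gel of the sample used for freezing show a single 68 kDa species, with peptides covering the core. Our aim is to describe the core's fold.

Maps come out shorter than a gene predicts when a region is absent from the sample, is disordered, or is damaged during grid preparation, probably at the air–water interface. If a protein looks whole on graphene oxide and partial in unsupported ice, an intact minority may be hiding among the unsupported particles. It then pays to remove the dominant partial classes and repeat 2D classification with more classes.

Your protein, however, was a single 68 kDa species before it touched a grid. The map accounts for what you froze, and no sorting can recover a domain that was not in the tube.

Start building as usual. Use the measured mass and peptide coverage to set the chain boundaries. Confirm that directional resolution is reasonably even, and compare the helix count with the prediction for the core alone. Fit and refine the model only to the detail that the density supports, then validate its geometry and fit. Report it as the core fragment. With your angular coverage, you need neither tilting nor more graphene oxide data.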